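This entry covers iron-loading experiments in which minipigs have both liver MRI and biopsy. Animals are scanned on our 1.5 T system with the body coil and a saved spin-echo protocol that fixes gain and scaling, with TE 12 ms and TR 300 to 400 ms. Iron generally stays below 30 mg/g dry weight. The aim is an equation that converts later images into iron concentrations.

Fixed settings leave a muscle reference little to cancel, and at short TR it can add scatter.

1. Measure mean liver intensity, S, and leave it undivided, to keep muscle variability out.
2. Fit ln(biopsy iron) = a + b × S, so that exp(a + b × S) predicts iron.
3. Compare errors against liver/muscle in withheld animals, because the supporting evidence is thin. Adopt the ratio only if it does better.
4. Scan a phantom regularly, because drift or changed settings invalidate a calibration in raw units.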